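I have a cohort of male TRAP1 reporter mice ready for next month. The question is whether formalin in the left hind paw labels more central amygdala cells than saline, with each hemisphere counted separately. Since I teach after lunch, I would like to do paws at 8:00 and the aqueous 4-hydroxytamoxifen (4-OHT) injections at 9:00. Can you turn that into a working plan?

Keep the 8:00 start, but arrange to give 4-OHT at 13:00. In these mice, a saline paw injection is enough to raise central amygdala labeling at a two-hour delay, and one hour probably does so too, by an unknown amount. You would risk permanently tagging cells that respond to being injected at all. Waiting five hours brings saline labeling close to baseline while leaving a strong formalin signal.

Habituate the mice to the injection posture for five days, then inject the paws without anesthesia, logging each time. Five hours later, give every mouse 50 mg/kg of 4-OHT intraperitoneally. A fresh 5 mg/mL solution in saline with 5% DMSO and 5% Tween-80 works. Saline controls must wait just as long as formalin mice.

Once the reporter is expressed, compare treatments within each hemisphere, with mice as your replicates. If 13:00 clashes with your class, ask a trained colleague to dose both groups, or move the experiment to a day when you aren't teaching.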